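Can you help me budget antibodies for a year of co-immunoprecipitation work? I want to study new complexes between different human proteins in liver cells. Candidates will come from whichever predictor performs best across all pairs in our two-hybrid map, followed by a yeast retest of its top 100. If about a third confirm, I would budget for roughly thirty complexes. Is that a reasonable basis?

Base the budget on confirmed pairs of different proteins. A leading predictor can fill its list with self-pairs that often confirm, so thirty hits might give you almost no complexes of the kind you want. Count self-pairs in every model's top 100. Remove them and training pairs from the candidates, drop held-out self-interactions, and compare precision again on refilled lists, keeping homodimer performance separate. Retest the best masked list. Its yield may be high or low, so set the antibody order from the number of those pairs that confirm.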